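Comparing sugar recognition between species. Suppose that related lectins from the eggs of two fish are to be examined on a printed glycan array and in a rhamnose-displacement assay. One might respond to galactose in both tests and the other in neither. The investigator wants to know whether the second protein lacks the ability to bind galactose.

Measure free galactose binding by isothermal titration calorimetry before claiming that it is absent. Arrays miss pockets that cannot accommodate a linker, while displacement misses sites the reporter does not use. In the bacterial lectin PHL, these gaps conceal galactose binding about as strong as that of fucose.

Titrate the sugar into buffer-matched protein, subtract a sugar-only blank, and use rhamnose as the positive control. A binding curve means that the second lectin recognises galactose after all. If traces are flat at two temperatures, report binding as undetectable over the concentrations covered.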